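Reading quickly, I would have taken a retinal light response that survives the usual synaptic blockers as proof of a separate light sensor. But the ordinary darkness pathway can leak through those drugs, probably because one receptor subtype stays partly active. Persistence after a treatment shows independence only if the treatment is complete.

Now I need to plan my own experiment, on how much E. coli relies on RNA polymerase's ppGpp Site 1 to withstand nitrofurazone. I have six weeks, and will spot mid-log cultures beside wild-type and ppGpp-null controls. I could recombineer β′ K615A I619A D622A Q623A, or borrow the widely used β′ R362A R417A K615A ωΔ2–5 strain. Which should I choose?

The borrowed strain would be my drug cocktail, and its survival my leftover response. It was devised from low-resolution structures and keeps most of the guanine pocket, so ppGpp probably still gets a grip. I could well see mild sensitivity and go hunting for other targets when Site 1 does most of the protecting.

The physiologist can add another blocker, but I need different substitutions. I will make the four-residue mutant with ω intact, since removing base recognition gives nearly the sensitivity of ppGpp-null cells. I will also purify its elongation complexes and titrate them, beside wild type, against 0.1 µM radiolabeled ppGpp. Until that confirms loss of binding, I won't interpret a weak phenotype.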